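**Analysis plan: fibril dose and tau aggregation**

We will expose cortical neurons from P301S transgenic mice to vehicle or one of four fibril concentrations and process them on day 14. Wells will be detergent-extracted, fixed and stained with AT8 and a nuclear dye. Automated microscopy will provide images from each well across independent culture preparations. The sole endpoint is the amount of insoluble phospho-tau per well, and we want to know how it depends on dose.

**Choice of stain.** We will use extraction followed by AT8 as proposed. Extraction can mislead when inclusion-negative neurons serve as healthy controls, because it strips away diffuse and punctate staining that seeding can induce in them. Labs differ in what they see, so that kind of study should check staining and function against unseeded cultures. Our endpoint is insoluble material, and it requires no judgement about any cell's health. Removing soluble tau is exactly what this measurement needs.

**Measurement.** All wells will receive the same extraction time and imaging settings. An analyst blind to dose will apply one intensity threshold, set from vehicle wells, and divide the AT8-positive area by the nuclear count. Nuclear counts will also be reported to reveal cell loss.

**Comparison.** We will average fields within wells, then wells within each dose and preparation. Independent preparations will be the biological replicates. We will model aggregate burden against dose, with preparation as a blocking factor, and report the extracted AT8 dose response with confidence intervals as the primary result.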